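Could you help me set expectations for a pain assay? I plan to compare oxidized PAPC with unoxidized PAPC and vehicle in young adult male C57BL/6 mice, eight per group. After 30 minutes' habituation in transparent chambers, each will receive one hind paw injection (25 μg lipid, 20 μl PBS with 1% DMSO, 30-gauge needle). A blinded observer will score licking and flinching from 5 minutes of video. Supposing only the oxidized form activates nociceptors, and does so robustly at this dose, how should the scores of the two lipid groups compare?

Your five-minute window includes the immediate reaction to the needle and to 20 μl distending the paw, so expect a little licking in every group. That reaction is usually brief, and 1% DMSO adds little. All mice receive the same needle, volume and solvent, so these cannot create a difference between the lipids or plausibly hide a robust response.

Oxidized PAPC should therefore produce clearly longer licking and more flinches than unoxidized PAPC, probably severalfold as a rough expectation, with much of the activity in the first few minutes. Unoxidized PAPC should score low, close to vehicle. Eight mice per group, scored blind, should resolve an effect that large.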